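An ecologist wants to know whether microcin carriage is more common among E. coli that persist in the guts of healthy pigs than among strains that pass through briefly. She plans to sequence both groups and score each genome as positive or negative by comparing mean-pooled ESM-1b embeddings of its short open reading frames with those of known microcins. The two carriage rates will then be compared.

**Question 1. How could the search distort her comparison?**

Each overlooked microcin can turn a carrier into a negative. With the common choice, cosine distance, a real family member can sit outside a genome's top five regardless of which other microcin is used to look for it. Adding queries therefore won't necessarily rescue it. If that microcin is more frequent in one group of strains, the misses could create or conceal a difference in carriage.

**Question 2. How should she score each genome?**

She should extract open reading frames (ORFs) of 30–150 residues from all six frames, as gene callers can skip microcins. She then embeds the ORFs and several queries, averaging over residues.

The key step is to sort by Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², smallest first, for each query q and ORF x. Either misses only about one target in ten. She must not normalize, because on unit vectors Euclidean distance simply repeats cosine's ordering.

To shortlist, she can plot the 50 smallest distances per query and keep ORFs that come first or second for several queries, with a gap before the remainder. Many will lack microcin features, so she looks for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and an exporter nearby.

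**Question 3. When can she calculate the rates?**

She can do so after testing her exact pipeline, since different labs get different results with these metrics. She records where known microcins rank in whole genomes under Manhattan, Euclidean and cosine distance, with self-matches removed. If cosine alone leaves them outside the top five, she discards it, and if it is equally dependable, it may stay. If all three miss them, she examines extraction and embedding and scores no negatives. Once a metric passes, she applies it to both groups and compares their rates of detected carriage.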